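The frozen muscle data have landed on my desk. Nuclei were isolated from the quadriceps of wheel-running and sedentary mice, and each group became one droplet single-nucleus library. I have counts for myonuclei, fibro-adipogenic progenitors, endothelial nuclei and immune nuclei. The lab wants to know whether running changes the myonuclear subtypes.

Using nuclei doesn't protect me from a preparation difference posing as exercise. I need the other lineages as a check, so I'll first compute between-library fold changes in each and flag whatever doubles, or halves, in all of them. Unless those genes form a plausible program, they come off my variable list. So do Gm42418, Malat1, and especially Cmss1 and Cdk8, which look harmless and escape routine filters but sometimes run high across one mouse library. I'll keep their counts, and take a running-associated subtype seriously only if it holds without them.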